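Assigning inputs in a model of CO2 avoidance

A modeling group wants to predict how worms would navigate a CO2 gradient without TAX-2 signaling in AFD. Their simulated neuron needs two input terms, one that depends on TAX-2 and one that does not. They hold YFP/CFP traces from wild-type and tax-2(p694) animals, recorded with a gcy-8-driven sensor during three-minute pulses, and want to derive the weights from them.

Add recordings of the null tax-2(ot25) before fitting anything. The reason follows from what each genotype measures.

As a rough approximation, write a phase's amplitude as A = B + fT, where B is the independent input, T the TAX-2 contribution, and f the remaining function. Wild type gives B + T, so subtracting a mutant yields (1 − f)T. This equals T only when f is zero, which the promoter allele p694 cannot guarantee. Indeed, AFD's late rise increases in p694 but vanishes in the null, so subtracting p694 gives the wrong sign. That enhancement is unexplained and exceeds this simple model, so treat the weights as provisional until tested by AFD-specific rescue.

Next, B and T differ between phases, and neither allele removes them all. Measure A = (Rf − R0)/R0 separately, comparing the dip and late rise with pre-pulse ratios, and the removal spike with the ratio just before removal.

Finally, the null weakens gcy-8 expression, and fewer photons mean noisier ratios. Lengthen exposures, match wild-type settings, and set an amplitude to zero only if a normal one would have been detectable.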